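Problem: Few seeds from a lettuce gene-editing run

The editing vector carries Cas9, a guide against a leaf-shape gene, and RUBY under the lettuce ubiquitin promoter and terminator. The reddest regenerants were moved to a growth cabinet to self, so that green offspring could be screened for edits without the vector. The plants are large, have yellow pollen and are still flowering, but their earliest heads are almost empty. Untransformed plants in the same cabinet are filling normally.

Likely cause: Strong RUBY expression appears to make lettuce male sterile, although the mechanism is unproven. Choosing the reddest regenerants favors the plants most at risk. Neither size nor pollen color demonstrates fertility, and waiting may yield only 0–50 seeds per plant instead of a thousand or more.

Immediate remedy: At the next flower opening, wipe pollen from untransformed plants onto the red plants' stigmas. Repeat daily, tag the treated heads, and collect them about two weeks later. Leave some heads to self, and retain any patchy regenerants. Even with crossing, expect only tens of offspring.

With k unlinked insertions, a fraction (1/2)^k of the cross progeny should lack the vector. Genotype the green seedlings, because silencing also removes color. Any inherited edit will be heterozygous in vector-free cross progeny, so allow another generation of selfing.

Prevention: Since RUBY is only a marker here, drive it with the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. Avoid 35S, which often silences in lettuce. When reusing the present vector, sow staggered pollen donors and cross from the first flower.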